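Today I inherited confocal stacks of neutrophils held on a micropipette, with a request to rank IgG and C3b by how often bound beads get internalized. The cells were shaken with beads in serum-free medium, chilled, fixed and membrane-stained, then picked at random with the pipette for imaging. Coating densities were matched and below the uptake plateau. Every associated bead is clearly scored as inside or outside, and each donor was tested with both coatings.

The pipette gives me a moment's pause. When it delivers beads to living cells, C3b can appear as effective as IgG despite being internalized less efficiently in suspension. But these cells met their beads in a shaken tube and were fixed before anyone picked them up, so holding them could not have prompted engulfment. I can simply use the counts. For each coating I will divide beads inside by all cell-associated beads, including those on cells that engulfed nothing, and compare the fractions within each donor.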